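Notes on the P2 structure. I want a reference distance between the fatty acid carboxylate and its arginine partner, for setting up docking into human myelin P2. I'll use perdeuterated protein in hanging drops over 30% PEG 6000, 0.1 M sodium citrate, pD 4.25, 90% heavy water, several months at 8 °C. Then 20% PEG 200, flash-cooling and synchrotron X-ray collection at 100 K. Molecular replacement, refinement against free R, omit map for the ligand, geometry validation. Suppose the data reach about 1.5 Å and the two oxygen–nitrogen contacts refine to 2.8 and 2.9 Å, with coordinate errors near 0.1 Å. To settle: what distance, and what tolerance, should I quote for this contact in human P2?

Quote 2.85 Å for the oxygen–nitrogen contact, with a tolerance of about ±0.2 Å. For docking, use a flat-bottomed restraint of roughly 2.65–3.05 Å on each of the two contacts.

Both refined values are ordinary for a hydrogen-bonded carboxylate–guanidinium pair. Errors near 0.1 Å on each atom give roughly 0.14 Å on a distance, so 2.8 and 2.9 Å are indistinguishable and one target serves for both. The tolerance is a practical window slightly wider than that error, and should be described that way. The omit map provides the check on the carboxylate's placement.

Does a perdeuterated crystal in heavy water represent ordinary P2? To matter here, the isotope would have to rearrange the binding site or shift the contact by more than about a tenth of an ångström. Replacing hydrogen with deuterium changes heavy-atom distances in normal hydrogen bonds by a few hundredths of an ångström at most, well below the coordinate error. It can move a melting temperature by a few degrees, but a stable β-barrel at 8 °C is far from unfolding, so the fold and pocket should be unchanged. No isotope correction or separate hydrogenated structure is needed for this purpose.

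Entry for the docking setup: fatty acid carboxylate O to arginine N, 2.85 ± 0.2 Å, from the 1.5 Å X-ray structure of perdeuterated human P2 at 100 K.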